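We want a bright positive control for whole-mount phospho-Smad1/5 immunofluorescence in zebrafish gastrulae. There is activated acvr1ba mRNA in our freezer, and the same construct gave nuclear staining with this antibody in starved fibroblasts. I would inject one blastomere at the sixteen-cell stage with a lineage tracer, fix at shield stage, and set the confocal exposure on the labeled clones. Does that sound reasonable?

Use the ventral side of uninjected embryos to set exposure, because those clones could be darker than their neighbors. Your fibroblasts had little BMP activity, whereas ventral gastrula cells have plenty. Acvr1ba shares type II receptors with that pathway and, in excess, may deprive it of them. Its own phosphorylation of Smad1/5 may offer little compensation where its favored substrate, Smad2, is plentiful.

If you still want to use the construct, assess those two effects separately. Dorsal clones, where background is low, tell you what it adds. Ventral clones tell you whether it removes more than it adds. Compare each with tracer-negative cells at the same position, and include BMP type I receptor knockdown to define true loss.

Should ventral clones dim, inject four groups: tracer only, activated receptor, acvr2 mRNA, and both mRNAs. Brightening specific to the combination would be consistent with a shortage of partner, though the partner might also amplify Acvr1ba. Treat that mechanism as tentative in fish, especially since Nodal-type signaling also induces BMP antagonists.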